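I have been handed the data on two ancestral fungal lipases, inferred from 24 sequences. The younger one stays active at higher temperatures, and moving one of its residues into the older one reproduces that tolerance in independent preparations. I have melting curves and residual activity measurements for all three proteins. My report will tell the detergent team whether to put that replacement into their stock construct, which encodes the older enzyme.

Would 24 sequences be too few? They might be if I were saying when this residue evolved, since separate late gains can be reconstructed as one early change. But the team is choosing a construct, and my claim concerns only what the replacement does in the very protein we assayed. Its date cannot alter that result, so I have no reason to collect more homologs.

I will compare the replicate melting temperatures and residual activities as usual, confirm that activity under washing conditions is acceptable, and recommend the replacement if it is.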